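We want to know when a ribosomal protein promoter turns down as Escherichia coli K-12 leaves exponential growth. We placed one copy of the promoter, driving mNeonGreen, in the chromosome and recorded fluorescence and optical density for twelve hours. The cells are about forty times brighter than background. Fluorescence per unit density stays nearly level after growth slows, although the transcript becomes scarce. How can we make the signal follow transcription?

Most people would add the ssrA degradation tag AAV, whose published half-life lies between those of fast LVA and slow ASV. To see why ASV is the better start, follow the protein.

Let s be synthesis, m the maturation rate, and d the combined rate of degradation and dilution. Immature protein U and fluorescent protein F obey:

dU/dt = s − (m + d)U

dF/dt = mU − dF

At steady state, F = (s/d) × m/(m + d).

Without a tag, d approaches zero as growth stops, so old signal lingers. Raising d speeds the response but costs brightness twice, because fewer molecules mature and those that do disappear sooner. Published half-lives mostly describe GFP on plasmids, where s is large. At single copy, proteases probably consume the small supply before it matures, and AAV can erase even a strong promoter's signal. Moreover, mNeonGreen is unusually sensitive to tagging. The procedure follows from this.

1. Fuse ASV to mNeonGreen. Expect to keep a little over half the brightness, with a half-life near an hour. Try faster tags only alongside it.
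2. Compare it with the untagged reporter at the same locus and with nonfluorescent cells. If only the tagged reporter is dark, weaken the tag or raise expression.
3. Arrest translation with chloramphenicol and spectinomycin, provided the strain is sensitive. Read every ten minutes for three hours.
4. Subtract background, divide by optical density, and find when the ratio of tagged to untagged signal halves.
5. Repeat in exponential and stationary phase, then confirm that the reporter follows a known shutoff.

The strain must have ClpXP protease. This guidance rests on narrow evidence from Salmonella, and results vary between labs, so let your own decay curve settle the choice.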